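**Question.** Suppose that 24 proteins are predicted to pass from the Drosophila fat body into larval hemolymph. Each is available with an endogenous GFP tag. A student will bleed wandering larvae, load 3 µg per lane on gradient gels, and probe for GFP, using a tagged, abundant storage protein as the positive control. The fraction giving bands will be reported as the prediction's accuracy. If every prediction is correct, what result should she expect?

**Model answer.** The plan grades a list by the share of entries that pass a second test, whose ability to recognise true entries is shown only for an easy case. Any such share reflects both the list's quality and the test's sensitivity, so the failures of the test get charged to the list.

Here the storage protein shows only that the blot worked. Other fusions may go unseen, probably because tags disturb folding or secretion, processing removes them, or background hides faint bands. Limited evidence suggests that half or more can be missed. She could therefore see just ten or twelve bands and call a perfect prediction half wrong.

She should measure the false-negative rate with at least five independently established hemolymph proteins, tagged like the candidates and spanning their abundance, size and processing. All lines are handled identically, with untagged and intracellular GFP controls. A detection is a reproducible band of the expected size, absent from the untagged line and exceeding leakage. Known proteins that give nothing stay in the tally.

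If k of n appear, a wholly correct list should yield about 24 × k/n detections. Three of six would predict twelve, although the 95% Wilson interval on that sensitivity is wide, about 19–81%. She should judge her count against this expectation and label the blanks inconclusive, even for highly transcribed genes.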